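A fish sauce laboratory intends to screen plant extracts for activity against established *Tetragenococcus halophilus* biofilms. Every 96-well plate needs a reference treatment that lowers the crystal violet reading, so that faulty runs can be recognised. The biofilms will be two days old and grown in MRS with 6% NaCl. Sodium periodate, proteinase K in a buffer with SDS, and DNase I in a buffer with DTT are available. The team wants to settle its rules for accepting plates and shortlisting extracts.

**1. Which reagent should be the reference, and why won't any of the three do?**

Use DNase I. All three attack polymers found in biofilms, so they look interchangeable, but in this system only the DNase I preparation lowers the reading. A day with 10 µl of 100 mM periodate, or 10 µl of a 1 mg/ml proteinase K stock containing 0.5% SDS, gives darker, wider staining than Tris alone. With either as the reference, the team would reject properly run plates for failing to show a drop.

**2. How should the reference wells be prepared?**

Grow the biofilms without shaking for 48 hours at 30°C in the salted MRS. Make a stock of 1 mg/ml DNase I in 0.1 M Tris with 1 mM DTT, and add 10 µl directly to each reference well. Give comparison wells 10 µl of the same Tris and DTT without enzyme, because plain Tris would leave the effects of enzyme and reducing agent mixed together. Likewise, pair each extract with the complete solution in which it is dissolved. After another 24 hours, wash, stain, read the absorbance and subtract the blank. Compare every treatment with its partner on that plate.

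**3. What can the team conclude when drawing up its shortlist?**

An extract that gives paler wells has reduced staining, and should be reported in those words. Untreated biofilm is still building up rapidly during the treatment day, so a lower value can reflect either removal or slower accumulation. An extract that gives darker wells should not be called a biofilm promoter on that evidence alone, because the reading combines the amount left after washing with how much dye it binds. The team should check each plate for a DNase I reading below its buffer control, then shortlist the extracts that fall below theirs.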